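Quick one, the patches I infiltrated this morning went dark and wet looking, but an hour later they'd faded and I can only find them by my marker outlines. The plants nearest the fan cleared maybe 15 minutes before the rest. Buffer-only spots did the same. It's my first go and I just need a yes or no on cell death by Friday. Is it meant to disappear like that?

Yes, it's meant to disappear. The dark, wet look is just liquid filling the air spaces in the leaf, and it fades as the water is absorbed or evaporates. The fan sped that up, and your buffer spots did exactly what they should.

Assuming this is Agrobacterium in benthamiana, cell death usually appears after two to four days, with weak responses taking five or more. To get your answer:

1. Keep the plants watered, at about 22 to 25 °C and out of the direct draught. Heat can suppress the response.
2. Touch up any faint outlines and check daily. A dying patch often turns shiny underneath, then collapses and dries tan and papery.
3. On Friday, photograph the leaves and read the controls first. Buffer and any empty-vector or GFP spots should be alive, and a positive control should be dead.
4. Call it a yes if most replicate patches have collapsed while the negatives are healthy. Mild yellowing or a small ring where the syringe pressed doesn't count.

If the patches are still green on Friday and it's been fewer than five days, report "not yet" and look again on Monday. If you didn't include empty-vector Agrobacterium and a known cell death trigger such as INF1, add them to spare leaves as soon as you can get cultures, since they make either answer much easier to trust.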